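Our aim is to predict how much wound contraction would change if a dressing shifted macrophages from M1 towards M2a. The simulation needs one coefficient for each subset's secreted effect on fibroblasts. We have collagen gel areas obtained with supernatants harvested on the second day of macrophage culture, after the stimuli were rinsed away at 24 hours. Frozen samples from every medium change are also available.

Coefficients fitted to the existing areas could make the dressing look useless, because rinsing can remove the brief M1 cytokine burst that distinguishes the subsets. Since this timing is not established for every system, we will assay both days' samples. If the burst is confined to day one, we will recreate each subset's first-day secretions from recombinant proteins, excluding the stimuli, which can affect gels themselves. Each mixture must reproduce the original first-day supernatant's effect when its stimuli are restored. Only then will we fit the coefficients, using new gels treated with the stimulus-free mixtures.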